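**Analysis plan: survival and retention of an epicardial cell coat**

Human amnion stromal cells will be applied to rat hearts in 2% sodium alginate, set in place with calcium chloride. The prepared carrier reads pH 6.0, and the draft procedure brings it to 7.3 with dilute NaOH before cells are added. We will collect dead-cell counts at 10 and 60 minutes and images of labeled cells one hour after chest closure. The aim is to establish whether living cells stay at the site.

The pH adjustment will stand. Adding base beforehand is harmful with the self-assembling peptide PuraMatrix, which clumps, loses cell viability and, once sonicated, fails to stay on the heart. Our carrier is alginate, which remains dissolved at neutral pH and sets only when calcium arrives, so base will not assemble it prematurely. We will therefore adjust, add cells and crosslink as drafted. Viability will be live cells divided by total cells, compared with saline at each time. Retention will be the one-hour signal divided by the signal at application, summarized across animals.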